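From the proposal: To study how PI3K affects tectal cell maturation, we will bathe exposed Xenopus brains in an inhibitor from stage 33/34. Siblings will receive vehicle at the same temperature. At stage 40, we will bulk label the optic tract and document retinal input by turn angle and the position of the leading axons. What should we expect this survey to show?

Reviewer's comment: The survey judges a whole population by its most successful members. Whenever a fraction of normal activity is enough for a full score, much of the remainder can vanish unnoticed. Immunologists meet this when a drug depletes the molecules that display antigen, yet T cells respond normally to added peptide, probably because plentiful peptide saturates their response anyway.

Here, the axons that get through will supply both a normal angle and a normal front. I therefore expect that your survey could look reassuring even with retinal input depleted. You might then attribute a change in tectal cells directly to PI3K when lost innervation contributed to it.

Inhibiting PI3K over these stages causes a partial stall: many axons stop at the mid-diencephalic turn, while others reach the tectum. Please measure how much of the tract continues. On blinded lateral images, locate the turn from landmarks established in controls, and measure the width there, perpendicular to the tract. Divide the greatest width beyond the turn by this value in every well-filled brain, and confirm that axons end at the turn. Expect a ratio near 1 in siblings and roughly half that after inhibition.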